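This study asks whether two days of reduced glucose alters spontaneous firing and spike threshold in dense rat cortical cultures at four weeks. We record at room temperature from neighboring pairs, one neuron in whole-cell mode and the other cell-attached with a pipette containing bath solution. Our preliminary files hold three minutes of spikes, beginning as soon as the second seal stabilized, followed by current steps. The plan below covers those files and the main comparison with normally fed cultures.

Eligible data will begin 10 minutes after the last seal, for both neurons and both feeding conditions. Any further approach, successful or not, resets this clock.

The delay is needed because pipette outflow and membrane indentation launch a calcium wave that leaves responding neighbors easier to fire for several minutes. Bath solution in the pipette does not prevent it, and constant input resistance does not establish recovery. Our preliminary files fall within that period and will be left out of the comparison.

We will approach at the lowest pressure that keeps the tip clean, note the sealing time, wait, log spontaneous spikes, and finally deliver steps. Rate and threshold will be compared between conditions with culture preparation as a random effect.

Applying this delay to the sealed cell's own firing is a precaution, since the evidence concerns neighbors. To check it, we will bin pilot cell-attached rates by minute. We will also compare a rested neighbor's threshold and gain before the approach and 2, 5 and 10 minutes after sealing, analyzing cells that slowly depolarized separately.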